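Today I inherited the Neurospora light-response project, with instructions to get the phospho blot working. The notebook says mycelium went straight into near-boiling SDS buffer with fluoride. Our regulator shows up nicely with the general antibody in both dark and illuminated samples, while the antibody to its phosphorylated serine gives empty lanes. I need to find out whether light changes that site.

Most people would immunoprecipitate first, but I could be concentrating material whose signal is already gone. Hot SDS extraction can cost a phospho band while sparing the total band, and fluoride is no guarantee.

I'll therefore halve one illuminated culture. One half gets the old treatment. The other gets glass beads, cold Triton buffer with inhibitors, and no heating even before loading. Equal protein goes on one gel for both antibodies. If only the bead sample responds, the old blanks depended on preparation. I have no evidence that this site is sensitive, so I'll switch only if beads do better.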